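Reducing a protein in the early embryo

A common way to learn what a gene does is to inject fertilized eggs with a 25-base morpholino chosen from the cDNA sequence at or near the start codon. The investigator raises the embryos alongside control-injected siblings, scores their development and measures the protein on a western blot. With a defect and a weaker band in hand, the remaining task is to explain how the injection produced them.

Protein loss does not prove blocked translation, because faulty splicing also removes protein. Locate the target in genomic DNA. A morpholino spanning an exon–exon junction can cause intron retention with only about 12 consecutive bases matching the pre-mRNA, although evidence for this is limited. One lying wholly within an internal exon can cause skipping, even when it covers the start codon. Run RT-PCR on DNase-treated RNA at the phenotyping dose, placing primers in exons flanking the junction or targeted exon. Compare with controls, and sequence any enriched longer or shorter product.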